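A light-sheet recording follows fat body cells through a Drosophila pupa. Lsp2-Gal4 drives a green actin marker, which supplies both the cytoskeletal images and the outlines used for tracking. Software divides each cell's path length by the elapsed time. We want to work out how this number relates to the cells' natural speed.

Let unlabelled speed be v. Binding actin can alter propulsion by a fraction b, so labelled speed is w = v(1 + b). Labelled movies supply only w, leaving b unknown regardless of image quality or precedent.

Therefore, track nuclear mCherry with and without the marker, matching driver, age, region and frame interval. Then b = w/v − 1, with pupae as replicates for its confidence interval.

Start with LifeAct-GFP, whose b is not significantly different from zero here, and verify your insertion. Utrophin-GFP changes speed and visibly distorts actin, whereas GMA-GFP changes speed without that warning.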